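A zebrafish researcher would reasonably expect a macrophage reporter that lights up essentially every immune cell in healthy retina to work after injury too. I read that many apparent macrophages are then dark, perhaps because newcomers switch it on slowly or activated cells turn it down.

My other reading concerned T cells in tumours after self-antigen vaccination. Probes for their receptors can detect fewer cells than a cytokine test, probably because the impaired cells bind the probe poorly. I take from both that a label validated in one state can fail in another.

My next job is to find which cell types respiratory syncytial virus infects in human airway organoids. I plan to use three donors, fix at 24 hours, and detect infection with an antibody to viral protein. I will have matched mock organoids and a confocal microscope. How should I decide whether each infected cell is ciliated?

I would ordinarily look for a tuft of acetylated α-tubulin, but my confidence in tufts comes from healthy cells, just as with the fish reporter. If infection removes them, I will undercount ciliated hosts and invent non-ciliated ones.

Rhinovirus C can do this within 12 hours, leaving cells positive for the ciliated-lineage factor FOXJ1 but without apical tubulin. Not every laboratory sees it, and with my virus and timing I can only suspect it. The T cells also warn me that a second assay can miss cells too.

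I will therefore stain for virus, FOXJ1, tubulin and nuclei, taking stacks at steps of 1 µm or less. FOXJ1 will assign identity, with cilia recorded separately. Tufted infected cells lacking FOXJ1 will count as ciliated but be flagged, since many would cast doubt on its stability. Finally, I will check whether untufted FOXJ1-positive cells are commoner among infected cells than in mocks, which would favour damage over immaturity.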